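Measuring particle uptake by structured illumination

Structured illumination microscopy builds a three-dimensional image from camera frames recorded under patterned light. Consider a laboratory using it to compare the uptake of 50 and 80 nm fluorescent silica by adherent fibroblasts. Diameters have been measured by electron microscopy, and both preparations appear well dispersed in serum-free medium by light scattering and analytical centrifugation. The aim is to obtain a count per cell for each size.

The customary approach is to accept the sizing results and dose in the same medium, but neither test includes a cell surface. Without serum, silica can form micrometre-sized agglomerates on membranes and cling to coverslips through washing. These can saturate a camera just as they do a STED photodiode. Weaker illumination hides single particles, and the masses lack the intensity minima needed for segmentation. The remedy lies in the exposure.

1. Prepare medium containing 10% fetal bovine serum. This choice matters most. Serum suppresses large agglomerates, probably because adsorbed proteins stabilise the particles and reduce adhesion.
2. Match doses by number using N = C/(ρπd³/6), where C is mass concentration, d is diameter and ρ is about 1.8 g/cm³. Start near 9 × 10¹⁰ particles/mL, here about 11 and 43 µg/mL, freshly diluted.
3. Replace the medium with 1 mL of suspension per well of a 12-well plate. Incubate for five hours at 37 °C under the usual CO₂, wash twice and fix.
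4. Judge dispersion on an exposed pilot coverslip. Look for discrete spots, and reduce the dose if large clumps remain. Check lactate dehydrogenase release for membrane damage.
5. Record whole-cell stacks of particles and labelled membrane at the sampling your instrument requires. Reconstruct, apply Otsu thresholds and split by watershed. Retain objects entirely within the filled membrane outline.
6. Report objects separately from estimated particles. For an agglomerate of width w, compare w/d for a chain, 0.91(w/d)² for a sheet and 0.74(w/d)³ for a sphere. These give rough ranges, since blur inflates widths and bleaching hides dim particles.

These starting conditions rest on limited STED evidence in one cell line, so repeat the pilot for each cell type and surface chemistry. The counts apply to uptake with serum. A question requiring its absence may permit only qualitative imaging.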